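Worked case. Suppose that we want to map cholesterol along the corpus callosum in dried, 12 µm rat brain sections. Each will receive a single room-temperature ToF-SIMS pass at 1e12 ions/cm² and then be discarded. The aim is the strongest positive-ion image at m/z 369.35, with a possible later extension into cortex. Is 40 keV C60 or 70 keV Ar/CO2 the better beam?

Accumulated damage is the standard objection to C60, but it carries little weight for one low-dose pass. The real issue is that the options differ in violence while success is judged by quantity. A more forceful extraction can spoil a larger share and still supply more usable material, because the share is taken from a larger total.

C60 brings about 56 eV/u, against about 0.3 eV/u for a 6,000-constituent Ar/CO2 cluster. These figures cannot predict the winner, but in practice C60 gives more m/z 369, probably owing to greater sputtering. Choosing Ar/CO2 for its softness would sacrifice both counts and sharpness.

Take C60 for the tract, and verify the choice on a spare section. With doses matched, calculate counts / (dose × area) for about five callosal and five cortical areas. For the extension into cortex, begin with water clusters, because Ar/CO2 can nearly lose grey matter and C60's performance there varies between laboratories. Use water also if the work moves to negative ions at m/z 385.35, where both other beams give weak grey-matter signals.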